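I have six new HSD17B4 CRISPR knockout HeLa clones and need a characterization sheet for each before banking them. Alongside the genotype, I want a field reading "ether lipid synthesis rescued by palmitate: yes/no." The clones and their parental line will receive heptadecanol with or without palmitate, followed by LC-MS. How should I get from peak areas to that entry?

Give the sheet two fields, PE(O-39:7) and PC(O-37:4). For each, divide peak area by the matching class standard and by protein, then subtract the corresponding value from vehicle wells without heptadecanol. Show every supplemented clone beside its unsupplemented level and both parental conditions.

One verdict would mislead. Palmitate brings labeled ether PE nearly back to normal in HeLa cells lacking HSD17B4, without moving ether PC. In parental cells, PC drops substantially and PE just a little. Never enter "not rescued" or "pathway inhibited" from PC alone. Bank clones that regain only PE with the description "ether PE rescued."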